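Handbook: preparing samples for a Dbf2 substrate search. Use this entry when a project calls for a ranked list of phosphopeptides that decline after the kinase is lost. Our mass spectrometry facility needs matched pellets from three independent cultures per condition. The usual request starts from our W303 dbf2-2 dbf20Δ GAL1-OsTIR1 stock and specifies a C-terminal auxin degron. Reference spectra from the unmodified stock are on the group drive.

1. Put CDC14-TAB6-1 into the stock first, and verify its sequence. Tagging the lone, impaired kinase otherwise kills cells before induction, whether you use one miniAID or three. Any survivors could give you a suppressor's phosphoproteome. This dominant allele rescues by weakening Cdc14 retention in the nucleolus.
2. Integrate 3×miniAID-kanMX on YPD-G418 at 25°C. Resequence dbf2-2, because recombination can remove its mutations.
3. Test growth at 30°C on YPD and on 2% raffinose, 1% galactose with and without 0.1–0.25 mM auxin. Keep clones that fail only with auxin, as this shows the degron still controls proliferation.
4. Freeze independent clones and note whether wild-type CDC14 remains, so others can match the genotype.
5. Time the harvest by western blot, since nongrowing cells may still contain kinase.
6. Prepare fresh controls from the untagged bypass parent, matching heat, sugar, auxin and stage. Deregulated Cdc14 alters phosphorylation, so the old spectra would yield false candidates.
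7. Check budding, DNA content and lysis before ranking depleted-to-control ratios, because the arrest may be uneven.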